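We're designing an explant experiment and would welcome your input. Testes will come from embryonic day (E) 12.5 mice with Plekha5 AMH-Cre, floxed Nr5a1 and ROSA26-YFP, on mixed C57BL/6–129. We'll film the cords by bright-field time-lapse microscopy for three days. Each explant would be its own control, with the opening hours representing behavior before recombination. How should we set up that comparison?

Your movies may start after Cre does. In embryos of this strain, YFP labels virtually all Sertoli cells by E12.5, earlier than expected; NR5A1 persists at that age and is absent at E13.5. Since labs report differing results, immunostain freshly dissected E12.5 and E14.5 testes from your Cre-positive, Nr5a1 wild-type reporter mice, and compare Sertoli labeling. If the younger ones show any and you need the onset, try earlier dissections. Time NR5A1 loss separately in fixed explants, as culture may alter the schedule. Count the opening frames as pre-recombination only if your E12.5 testes prove unlabeled.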